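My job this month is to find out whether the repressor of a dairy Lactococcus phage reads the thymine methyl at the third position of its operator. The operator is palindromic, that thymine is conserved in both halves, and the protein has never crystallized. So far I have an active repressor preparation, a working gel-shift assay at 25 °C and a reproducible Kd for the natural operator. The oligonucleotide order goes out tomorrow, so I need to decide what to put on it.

Most people would swap the thymine for uracil and see whether binding weakens. That assumes the complex otherwise stays put. With the methyl gone, the repressor might distort the DNA and make up the energy elsewhere, leaving me with an unchanged Kd at a position it really reads. The evidence for this is thin and the compensation is inferred, so I need controls that test it here.

First, I will order four duplexes of about 60 base pairs, carrying T:A, U:A, C:G or 5-methyl-C:G at position three. Only one half-site will change, leaving the other as an internal control.

Second, I will measure all four affinities in replicate, whatever uracil does. If weak complexes dissociate during the run, I will use those duplexes as competitors against the labeled natural operator.

Third, I will estimate the methyl's worth as both RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], taking RT as 0.59 kcal/mol, and weigh each against replicate error. The cytosine comparison matters most, because it can reveal what uracil hides.

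Fourth, I will label one end of one strand and footprint the thymine, uracil and methylcytosine duplexes with DNase I, without repressor and at saturation. Matching gel shifts would not rule out local distortion. I will read the free lanes first for effects of the base itself, confirm that the unchanged half-site is protected, and then look for differences that require protein.

Finally, I will read everything together. Methylcytosine rescue with a normal footprint supports recognition. An altered uracil complex means that its Kd cannot give the native contribution. Two negligible effects, with specific binding and matching footprints, make an important contact unlikely. If neither cytosine duplex binds specifically, failed rescue settles nothing, since the swap changes other groups too.

My report must allow that DNase I misses some rearrangements and that a methyl can act through DNA shape without being touched.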